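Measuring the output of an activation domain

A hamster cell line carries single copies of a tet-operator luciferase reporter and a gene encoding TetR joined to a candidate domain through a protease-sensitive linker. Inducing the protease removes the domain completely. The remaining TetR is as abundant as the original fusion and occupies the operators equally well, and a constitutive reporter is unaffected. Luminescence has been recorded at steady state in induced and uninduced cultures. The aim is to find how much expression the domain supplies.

The direct comparison answers the question. Normalize each reading to cell number and calculate:

Domain contribution = signal with intact fusion − signal after cleavage.

Obtain this difference in independent experiments and report its mean and confidence interval. A difference significantly above zero shows that the domain increases expression from this reporter.

Comparisons between on and off states can mislead when the off state is produced with anhydrotetracycline. That drug clears the whole fusion from the operators, so any transcription caused by TetR itself vanishes too and is counted toward the domain. In *Plasmodium berghei*, such a baseline can account for essentially all of a candidate's apparent activity, and a separate, matched TetR-only line is needed to expose it.

In the present design, TetR remains bound after treatment. Whatever it contributes appears in both readings and cancels on subtraction. The cleaved cultures already represent TetR alone at the same locus, copy number and protein level. There is consequently no additional baseline to remove, and the lost luminescence can be attributed to the domain.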